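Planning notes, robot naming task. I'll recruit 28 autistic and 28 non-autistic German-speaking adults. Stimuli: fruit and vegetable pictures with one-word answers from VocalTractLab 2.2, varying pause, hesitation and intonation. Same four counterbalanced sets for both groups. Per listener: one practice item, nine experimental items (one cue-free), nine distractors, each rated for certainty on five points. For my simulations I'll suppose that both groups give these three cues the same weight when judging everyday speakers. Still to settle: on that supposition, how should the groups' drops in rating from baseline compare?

Your rating reflects whether a listener notices a cue, how much doubt they read into it, and how they turn that impression into a number. Your supposition fixes the middle step for everyday speakers, so the question is whether this task would separate the groups without any underlying difference in weighting.

The main candidate is the robot. Listeners might hear a pause as processing time or a rise as a synthesis quirk, and discount it. If both groups do this, both drops shrink together. To create a gap, one group must discount more: as a rough illustration, a half-point gap on a two-point drop needs a quarter of the effect to vanish in that group alone. Groups could differ in how readily they attribute doubt to a machine, but you explicitly ask everyone to judge its certainty, and with one-word answers these familiar cues are nearly all they have to go on. I would expect both largely to carry over their everyday weights.

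The other candidate is scale use. If one group finds the voice less assured to begin with, or avoids extreme ratings, it could show a smaller drop with identical weights. Subtracting baseline removes a simple offset, so this matters only if ratings hit the floor or one group uses a substantially narrower range, and nothing you describe predicts such a group difference. The single cue-free item makes each person's drops noisy and correlated, but with the same counterbalanced sets it favours neither group.

I would therefore simulate about equal drops in the two groups, growing as cues are combined and flattening near the bottom of the scale, with an expected group-by-condition interaction of zero. Generate the five-point ratings first and then subtract each listener's one baseline, so that the shared noise is preserved. Unequal discounting of the robot is reasonable as a sensitivity run, with equal drops as your central prediction.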